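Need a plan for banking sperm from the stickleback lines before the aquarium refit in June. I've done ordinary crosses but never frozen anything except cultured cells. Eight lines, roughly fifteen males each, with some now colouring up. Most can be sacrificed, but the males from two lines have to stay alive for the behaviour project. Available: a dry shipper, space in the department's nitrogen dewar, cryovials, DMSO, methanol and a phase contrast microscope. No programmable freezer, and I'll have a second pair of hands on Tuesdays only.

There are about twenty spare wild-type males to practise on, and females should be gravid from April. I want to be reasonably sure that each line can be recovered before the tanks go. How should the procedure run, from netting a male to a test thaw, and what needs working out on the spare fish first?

Freeze macerated testes, one male per batch, on Tuesdays.

- Euthanise a coloured male with buffered MS-222, dry him and mince both testes in 200 µL cold Hanks' solution.
- Check motility, mix 1:1 with double-strength cryoprotectant and dispense 50 µL per vial.
- Within ten minutes, cool in the charged shipper for twenty minutes, then transfer to the dewar.
- Thaw at 30°C until just melted, add to eggs and activate with tank water.

On spares, compare 10% methanol and 10% DMSO (final) at two shipper depths, then confirm fertilisation in April against fresh sperm. Bank eight males per line, and hatch a test cross from each line before June.

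Live stripping yields very little, so arrange temporary housing for the behaviour lines and freeze them once that project ends. If you must strip them, try drawing milt straight into a tip preloaded with cold Hanks' to limit activation by urine. This may not work in sticklebacks, so test on spares first.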